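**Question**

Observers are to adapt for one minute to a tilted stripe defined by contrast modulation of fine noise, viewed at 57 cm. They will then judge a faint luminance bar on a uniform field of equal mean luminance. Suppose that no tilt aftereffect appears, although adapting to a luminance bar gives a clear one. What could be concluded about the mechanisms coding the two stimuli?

**Model answer**

Little could be concluded, since the incidental texture changes along with the cue under study. Dissimilar backgrounds can diminish aftereffects, perhaps because adaptation is partly bound to context, and faint targets seem especially susceptible.

The noise here corresponds to the lines that induce an illusory contour, whose removal at test can mask transfer to a bar. The same is only a suspicion for contrast modulation, but it means that a null could wrongly suggest independent mechanisms.

The check is to give the test a background like the adaptor's. Present the bar in fresh, unmodulated noise with the same statistics, confirming that it remains easy to judge. Compare this with the uniform field and a dissimilar texture, subtracting a separate unadapted baseline for each. If mismatch concealed transfer, the shift should be largest in matched noise.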